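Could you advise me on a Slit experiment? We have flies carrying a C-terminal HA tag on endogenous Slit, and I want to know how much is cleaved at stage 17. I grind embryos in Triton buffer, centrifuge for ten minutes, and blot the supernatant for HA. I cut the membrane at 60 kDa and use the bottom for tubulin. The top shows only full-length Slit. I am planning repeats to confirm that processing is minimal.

Pieces of one protein can differ in extractability, so a missing band in cleared lysate cannot measure cleavage. Slit results also vary between labs, for reasons nobody knows. Its C-terminal fragment can be obvious near 80 kDa without collagenase, or barely detectable until digestion reveals it near 40 kDa. Check your line as follows.

1. Probe an uncut membrane at both sizes, allowing for the tag. Use an N-terminal antibody too, since a band near 150 kDa indicates cleavage.
2. Blot a hot SDS extract of the insoluble pellet.
3. Dissociate about 75 embryos in 500 µL of M3 with about six loose Dounce strokes. Spin for five minutes at 4,000 × g and blot the medium.
4. Incubate washed cells in 20 µL of PBS, with or without 2 µL of 10 mg/mL type VII collagenase, for 20 minutes at room temperature. Spin for seven minutes at the same speed and blot both fractions.

An enzyme-dependent band suggests matrix retention, unless collagenase also makes it from soluble Slit. Quantify cleavage only if both forms are recovered and detected comparably.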